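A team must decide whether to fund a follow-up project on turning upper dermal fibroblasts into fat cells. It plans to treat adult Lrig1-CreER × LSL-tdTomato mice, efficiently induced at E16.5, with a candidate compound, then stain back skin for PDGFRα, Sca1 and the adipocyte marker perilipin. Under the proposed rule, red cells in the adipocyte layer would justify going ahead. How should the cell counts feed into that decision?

Adult back skin from these mice already has deep label without any compound. It lies in the dermal sheath, reticular fibroblasts and occasional Sca1+ cells of the adipocyte layer, so an inactive compound could pass the proposed rule.

For each animal and compartment, let p = tdTomato+ PDGFRα+ cells ÷ all PDGFRα+ cells, scoring sheath and reticular dermis separately. Three contributions can make up p, so three groups are needed, alike in genotype, age and hair cycle stage.

About three never-induced mice give the background, B. Induced mice receiving vehicle give V, which is background plus induced label. Identically induced mice receiving compound give T, which adds the treatment effect. It follows that induction accounts for V − B and treatment for T − V.

Red stromal cells lying between adipocytes are not themselves fat cells. Treatment can produce labelled adipocytes, as the TGF-β inhibitor RepSox does, so calculate the labelled fraction of perilipin-outlined adipocytes separately.

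Fund the follow-up if that fraction exceeds the vehicle value by more than variation between animals explains. If treated skin merely matches vehicle, do not fund it on these data.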